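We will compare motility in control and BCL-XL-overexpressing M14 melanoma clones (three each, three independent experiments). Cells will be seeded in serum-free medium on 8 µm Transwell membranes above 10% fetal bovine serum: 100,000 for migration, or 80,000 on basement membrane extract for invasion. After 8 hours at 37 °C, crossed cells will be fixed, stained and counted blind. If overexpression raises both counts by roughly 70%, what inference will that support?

My first thought is that a Transwell count depends on how many cells remain able to move as well as how readily they move. BCL-XL blocks apoptosis and the cells are seeded without serum, so better survival could look like better motility. For that alone to give a 1.7-fold difference, about 40% of control cells would have to die or be disabled while essentially all the overexpressing cells were spared, and early enough to prevent crossing. That seems unlikely for an established melanoma line in eight hours. Such cells generally tolerate overnight serum withdrawal, and here they can attach and receive serum diffusing from below. I would roughly expect a few percent of extra death, far short of what is needed. A parallel eight-hour viability measurement would document this, but I don't see the interpretation hanging on it. Proliferation is weaker still as an explanation, since eight hours is only a fraction of a cell cycle.

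I also wonder whether the invasion result says anything beyond the migration result. Cells crossing the coated membrane must still move through the pores, so a 70% gain in motility could account for the whole 70% gain in invasion. The different seeding numbers don't matter, because each assay has its own control, but the similar fold changes leave the ratio of invasion to migration about unchanged.

I would infer that BCL-XL overexpression increases serum-directed migration of M14 cells and their passage through basement membrane extract in vitro, with agreement across three clones per group making a clonal quirk unlikely. The effect is most likely a real increase in motility that carries through to invasion. It would not by itself establish an additional increase in matrix degradation or greater metastasis in vivo.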